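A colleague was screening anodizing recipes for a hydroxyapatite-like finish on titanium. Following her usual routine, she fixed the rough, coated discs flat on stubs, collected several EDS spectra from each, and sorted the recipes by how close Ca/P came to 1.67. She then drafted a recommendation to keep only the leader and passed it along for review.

The recommendation is premature. Intact rough surfaces can yield ratios up to roughly 0.5 above those from sections, making a calcium-poor coating look ideal and a good one look too rich. Extra spectra will not average this away. She should polish cross-sections of every recipe, scan at least three lines across each coating, and rank on mean Ca divided by mean P, in atomic percent, within the outermost 2 µm. Resin, voids and inner oxide must be excluded. Because absolute accuracy remains unproven, she should confirm the leader by diffraction.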